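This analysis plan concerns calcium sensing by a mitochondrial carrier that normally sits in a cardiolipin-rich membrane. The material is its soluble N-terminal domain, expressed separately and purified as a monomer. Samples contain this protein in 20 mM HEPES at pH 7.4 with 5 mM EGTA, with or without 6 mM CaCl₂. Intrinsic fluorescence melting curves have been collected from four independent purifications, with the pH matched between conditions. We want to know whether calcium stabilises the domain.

**Choice of comparison.** We will compare EGTA directly with calcium. That contrast can mislead in low-salt transport assays using anionic liposomes, where chelation removes the headgroups' counter-charges and can abolish uptake. Such assays need magnesium in both conditions and a construct lacking the sensor. Our samples contain a soluble domain and no lipid, and the signal does not depend on intact vesicles. Neither precaution is needed for this question.

**Analysis steps.**

1. We will inspect every curve for a clear transition with a baseline on each side. Curves affected by bubbles or instrument faults will be excluded before their condition labels are revealed, and all exclusions will be listed.
2. We will calculate the ratio of fluorescence at 350 nm to that at 330 nm and plot it against temperature.
3. We will take the peak of the first derivative as the melting temperature, using identical smoothing throughout. Multiple transitions will be reported separately.
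4. We will average technical replicates within each purification and condition, so that the purification is the unit of analysis.
5. For each purification, we will calculate the shift as the melting temperature with calcium minus that with EGTA alone.
6. We will report the mean shift and its 95% confidence interval, calculated as mean ± 3.18 × SD/√4, and plot all four pairs.

**Interpretation.** An interval wholly above zero will be read as stabilisation by calcium, consistent with binding to the folded domain. A narrow interval around zero will indicate little effect on thermal stability, and a wide one will be called inconclusive. If unfolding is irreversible, we will describe the melting temperatures as apparent values and derive no binding constant from them. Our conclusion will concern the isolated domain, since stabilisation alone does not show that calcium changes transport by the whole carrier.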